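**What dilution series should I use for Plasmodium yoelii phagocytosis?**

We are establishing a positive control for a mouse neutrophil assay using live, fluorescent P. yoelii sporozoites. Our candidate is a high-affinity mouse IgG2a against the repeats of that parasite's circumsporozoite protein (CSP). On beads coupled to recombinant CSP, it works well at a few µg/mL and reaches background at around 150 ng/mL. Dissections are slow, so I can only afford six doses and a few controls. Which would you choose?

Start at 150 ng/mL and dilute fivefold, giving 150, 30, 6, 1.2, 0.24 and 0.048 ng/mL.

Those doses do almost nothing on your beads, but beads can badly underestimate a potent CSP antibody. Live sporozoites may be taken up efficiently at a hundredth of a good bead dose or less, possibly because their dense, repetitive coat clusters Fc receptors better. A µg/mL series risks spending all your parasites on the plateau, and it can mix direct killing into your uptake signal.

Give about 10,000 sporozoites per well 25 minutes with antibody at 37°C. Spin them together with 10,000 neutrophils and allow another 25 minutes. Keep the parasite source the same, and fix the volume and count, since antibody can be depleted at these doses. Reserve wells for a no-antibody control and a top-dose viability check without neutrophils.

The support for this range is slim and comes from human IgG1 on transgenic rodent parasites, so let your first plate test it. Move down if uptake is high everywhere, or up, watching viability, if it is still increasing at 150 ng/mL.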